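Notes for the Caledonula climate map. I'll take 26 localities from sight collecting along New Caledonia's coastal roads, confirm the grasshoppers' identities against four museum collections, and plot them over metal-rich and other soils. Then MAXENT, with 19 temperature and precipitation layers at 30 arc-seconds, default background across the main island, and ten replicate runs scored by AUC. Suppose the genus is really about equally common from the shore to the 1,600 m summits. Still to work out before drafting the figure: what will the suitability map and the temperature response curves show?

MAXENT was developed for presence records such as museum specimens, compared against a background of available environments. Reading its output as suitability assumes that the records and background reflect comparable search effort across those environments. Here the records come from coastal roads, while the background includes the whole mountainous island. Checking identities against museums adds no upland localities.

The bias would matter little if the roads covered the island's climatic range. However, a 1,600 m climb means roughly 9–10 °C of cooling, often with much more rain. All 26 records will sit near the warm end, while the cool background cells contain none. The model cannot distinguish unvisited from unsuitable, and the correlated temperature layers offer many ways to fit that contrast.

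Replicate AUC scores will not expose the problem, because held-out records share the same coastal bias. AUC may look respectable or high, although a truly uniform distribution sampled evenly would score near 0.5.

The map will therefore show a suitable coastal lowland fringe and a falsely unsuitable central chain and summits. Responses to mean, minimum and maximum temperature will generally be low in the cold and rise towards a peak or plateau at coastal warmth, most clearly in single-variable curves, instead of being flat. The figure would depict collecting effort. Restricting background to the surveyed road corridors, or using similarly collected insects, would reduce the bias but leave the mountains untested. An island-wide map needs elevational transects; until then, plot the localities over soils and mark the uplands as unsampled.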